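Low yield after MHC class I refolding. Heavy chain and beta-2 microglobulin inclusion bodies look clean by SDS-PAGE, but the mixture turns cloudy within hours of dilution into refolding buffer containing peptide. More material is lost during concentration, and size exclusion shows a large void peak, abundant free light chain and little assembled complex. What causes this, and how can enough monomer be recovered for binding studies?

The heavy chain is aggregating before it assembles, leaving beta-2 microglobulin, which folds independently. The likeliest causes are adding heavy chain too quickly, a weak or insoluble peptide, and incorrect disulfides. Run parallel 10 mL refolds with the current peptide and a known strong binder for the allele. If only the control works, change the peptide or improve its anchors. If both fail, fix the process.

Use cold 100 mM Tris pH 8, 400 mM arginine, 2 mM EDTA and fresh glutathione (5 mM reduced, 0.5 mM oxidized). Add 10 to 30 µM peptide from DMSO, then 2 µM beta-2 microglobulin. Dissolve heavy chain fully in 6 M guanidine with about 1 mM DTT, spin hard, and add it dropwise with brisk stirring, in three portions over 24 hours, to 1 µM total. Leave for two to three days at 4°C.

Spin and filter before concentrating, since precipitate encourages further loss. Better still, dialyze into low-salt Tris and capture by anion exchange before size exclusion. Yields of 5 to 15% are ordinary, so a liter should provide a few milligrams, enough for most binding studies.

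If a weak peptide is essential, refold with a UV-cleavable placeholder and exchange afterward, or use a disulfide-stabilized heavy chain. Keeping excess peptide in the storage buffer also limits dissociation.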